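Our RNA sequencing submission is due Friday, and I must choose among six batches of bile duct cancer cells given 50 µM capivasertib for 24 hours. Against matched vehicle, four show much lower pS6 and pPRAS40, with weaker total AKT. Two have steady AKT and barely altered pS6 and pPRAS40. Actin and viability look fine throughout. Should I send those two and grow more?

Send the four batches with clear downstream suppression, together with their vehicle controls. Sustained capivasertib can reduce AKT protein, so choosing for steady AKT here would mean sequencing your least inhibited cells.

Divide each treated pS6/actin value by its vehicle value, repeat for pPRAS40, and include batches whose decreases exceed vehicle variation. Let actin establish loading, and permit AKT loss without insisting on it. If you add pAKT, an increase is likely, but establish its direction in a pilot before using it to interpret batches.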